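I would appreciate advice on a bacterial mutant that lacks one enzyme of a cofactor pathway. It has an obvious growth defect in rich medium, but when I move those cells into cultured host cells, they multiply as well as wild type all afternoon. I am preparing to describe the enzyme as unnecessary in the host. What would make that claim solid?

The natural first move is to wash harder and add replicates. Neither removes cofactor held inside bacteria, which can sustain hours of multiplication in a host despite being inadequate in broth.

Instead, run those reserves down beforehand. Culture both strains in defined medium at two cofactor levels, one abundant and one that curbs mutant yield while sparing viability. Test all four cultures over more generations, with and without cofactor restored. Your claim holds if the depleted mutant keeps up unaided. If it alone falters and restoring cofactor fixes that, synthesis is probably required.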